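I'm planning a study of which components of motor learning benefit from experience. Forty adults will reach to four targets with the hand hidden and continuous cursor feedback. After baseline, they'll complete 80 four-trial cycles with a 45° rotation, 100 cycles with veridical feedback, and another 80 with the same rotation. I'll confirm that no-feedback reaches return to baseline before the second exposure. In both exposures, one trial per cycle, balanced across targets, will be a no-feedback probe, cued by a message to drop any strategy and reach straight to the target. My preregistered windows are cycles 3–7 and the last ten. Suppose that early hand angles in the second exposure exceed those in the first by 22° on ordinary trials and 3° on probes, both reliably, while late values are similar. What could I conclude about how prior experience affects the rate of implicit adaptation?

Your 22° gain on ordinary trials would be clear savings. Leftover adaptation is an unlikely explanation, since you provide 100 washout cycles and confirm a return to baseline. Probes allow a little forgetting, but their schedule is the same in both exposures, and your preregistered windows prevent picking a flattering stretch of the curve. Similar late values say little about rate, because fast and slow learning can finish in the same place.

The difficulty lies in the other 19°. If strategy and adaptation roughly add, people are aiming that much farther from the target the second time. How completely can a message switch that off? Carrying over just one seventh of a 22° change in strategy would produce your whole probe effect. Each person contributes only five early probes per exposure, so occasional lapses would suffice, and because they all push the same way, the difference could be statistically reliable.

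Even perfect compliance would leave the exposures unequal. Implicit adaptation is expressed most strongly near where people aim, while your probes sample at the target. For illustration, take a bell-shaped generalisation curve with a standard deviation of 30°. Moving the aim from 10° to 29° reduces the fraction visible at the target from about 95% to 63%. Probe readings of 8° and 11° would then reflect underlying adaptation of roughly 8° and 17°. Better aiming also removes 22° of target error, which can itself help drive implicit learning, so a more sensitive learner could show little extra change.

Your 3° could therefore come from unchanged implicit learning plus a little lingering strategy, or from a doubling that is largely hidden. I am confident these effects are big enough to matter, though I cannot tell which would dominate.

You could conclude that experience improves early performance, apparently mostly through aiming, but its effect on implicit rate would remain unresolved. Since that rate is your question, add a group instructed to use the same aiming direction in both exposures, matching their initial errors too.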